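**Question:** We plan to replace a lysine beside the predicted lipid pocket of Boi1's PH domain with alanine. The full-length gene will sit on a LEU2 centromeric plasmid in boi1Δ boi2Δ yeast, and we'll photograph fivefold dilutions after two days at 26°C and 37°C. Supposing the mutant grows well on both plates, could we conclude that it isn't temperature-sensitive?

**Best answer:** You would be letting the two ends of a range speak for everything between them. That works if the challenge gets steadily harder, but a stress also changes the cell around a protein. If one of those changes helps the protein, a stronger stress can be easier to survive than a weaker one.

Here, heat may weaken your mutant domain while also raising PI(4,5)P2, the lipid it binds. Possibly for that reason, a few Boi1 alleles with changes near this pocket fail at 35°C yet grow fairly well at 37°C. If yours is like them, you would credit it with more function than it has and dismiss a lysine that matters.

Temperature sensitivity need not worsen steadily with heat, so those plates would support only "grows at 26°C and 37°C; intermediate temperatures untested." To say more, spot the mutant beside wild type at 26, 30, 35 and 37°C, checking each incubator with a thermometer. Report every temperature separately. If growth dips and then recovers, repeat the series, and take the temperature of poorest growth as restrictive.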